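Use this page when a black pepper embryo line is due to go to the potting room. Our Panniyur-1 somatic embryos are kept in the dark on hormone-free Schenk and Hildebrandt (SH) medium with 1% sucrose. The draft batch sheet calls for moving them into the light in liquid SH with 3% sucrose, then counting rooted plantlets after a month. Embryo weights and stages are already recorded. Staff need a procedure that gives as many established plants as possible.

The batch sheet carries sucrose over from multiplication into conversion. Most embryos will still convert, but expect weak taproots and the loss of about half during hardening, even after a charcoal rooting passage.

1. Replace all sucrose with 30 g/L glucose in full-strength, hormone-free liquid SH. This matters most, because glucose gives thick, branched taproots and nearly complete survival.
2. Adjust to pH 5.8 and sterilize at 121°C for 15 minutes.
3. Add about 50 mg of torpedo to cotyledonary embryos to 50 mL per 250 mL flask, leaving room for growth. Shake at about 25°C under 16-hour days.
4. Renew the medium on day 15 to replenish nutrients.
5. Around day 30, pot green, thick-rooted plantlets in equal parts sand and potting soil. Only poorly rooted ones need solid Woody Plant Medium with 2% sucrose and 0.1% activated charcoal.
6. Cover with moistened clear bags for 15 days to limit drying.
7. Before committing a whole line, follow at least three flasks per sugar through hardening, because the evidence covers few varieties and only controlled rooms.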